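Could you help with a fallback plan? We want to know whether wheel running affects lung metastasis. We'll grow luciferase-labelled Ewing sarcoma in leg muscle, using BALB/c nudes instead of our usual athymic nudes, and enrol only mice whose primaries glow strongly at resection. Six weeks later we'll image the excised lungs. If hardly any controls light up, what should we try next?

Most people would blame a lost reporter, but bright primaries make that unlikely. I'd look instead at what your endpoint demands: cells must both arrive and form a mass big enough to see. Whenever detection requires bulk as well as presence, sparse positives get scored as negatives. In plant roots with blocked autophagy, proteins can lose their fluorescent spots yet remain on membranes, possibly on structures too small to outshine the background.

Your dark lungs could likewise hold tiny deposits, and you might abandon a working model. Ewing cells that light up athymic nude lungs can leave BALB/c nude lungs dark although roughly 60% contain metastases, probably because growth is slower. Laboratories differ on this, so check it.

I'd make histology the primary endpoint from the start, since extra mice won't make small lesions visible. Pilot about ten sedentary animals, resecting at 0.8–1 cm³. Image and then fix every lung, examine evenly spaced H&E sections, and size the running experiment on the incidence that those sections give.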